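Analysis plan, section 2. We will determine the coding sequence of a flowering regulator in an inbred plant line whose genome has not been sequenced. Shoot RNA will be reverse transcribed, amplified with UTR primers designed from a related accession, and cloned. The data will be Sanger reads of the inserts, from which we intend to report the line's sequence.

Clone majorities can reflect primer choice. At PEP1 in inbred Arabis alpina Dor, duplicated first exons give two coding sequences, and switching forward primers reverses the winner. Since our locus is uncharacterised, we will run a separate reaction with the same cDNA and reverse primer, trying a second forward primer just upstream of the start codon. Both products will be read directly, backwards through the first codons. Clean, matching traces will be accepted provisionally. Otherwise, we will clone and tally each product separately, and trace the forms to their genomic copies before reporting.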